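Read hastily, a dark cell in a foamy virus reporter assay is an uninfected cell. But the reporter needs a viral activator, Tas, and most infected cells can lack Tas activity, probably because their viral genomes are silent or defective. An independently driven marker reveals them.

Mild Newcastle disease vaccine vectors are undercounted too. They are measured by the visible harm they do to cultures, so a cell line that becomes infected while hardly changing gives a low figure. Both assays ask for infection plus something that needn't follow from it.

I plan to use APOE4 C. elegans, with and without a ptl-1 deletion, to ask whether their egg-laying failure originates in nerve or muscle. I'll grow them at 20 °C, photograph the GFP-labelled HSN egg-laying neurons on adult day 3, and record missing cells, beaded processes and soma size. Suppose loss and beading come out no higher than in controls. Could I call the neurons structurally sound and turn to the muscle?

My criteria mostly recognise injury once it becomes disintegration, and a test that waits for a further event passes everything that stops short of it. Injury corresponds to infection here, and beading to Tas activity or a ruined culture, though only the logic is shared. I could clear a damaged neuron and wrongly blame the muscle. Classical signs can track dysfunction by day 3, but for unknown reasons they don't always appear.

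So I couldn't conclude that yet. In these worms, a kinked, hooked or elongated axon between soma and vulva resembles a guidance error, yet becomes more common during adulthood, tracks egg-laying failure and is partly rescued by deleting ptl-1. Soma size won't substitute, since the deletion alone makes the soma look larger.

I'll sterilise every imaging group with FUdR from mid-to-late L4 and score axon path in 80–100 animals per genotype, including the deletion alone. Blebbing, beading and loss get a separate, blind tally, with absences confirmed by differential interference contrast because both genetic changes dim GFP. Then I'll check that each score ranks the strains as internal hatching does in unsterilised siblings.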